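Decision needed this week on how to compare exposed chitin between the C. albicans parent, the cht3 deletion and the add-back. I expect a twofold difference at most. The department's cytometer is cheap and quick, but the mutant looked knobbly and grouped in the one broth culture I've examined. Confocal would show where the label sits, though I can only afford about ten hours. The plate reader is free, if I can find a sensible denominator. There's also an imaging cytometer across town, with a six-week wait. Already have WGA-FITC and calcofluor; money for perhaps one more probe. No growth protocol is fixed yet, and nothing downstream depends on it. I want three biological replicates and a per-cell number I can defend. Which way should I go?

Try plate-grown cells on the cytometer. In YPD broth the mutant stays in groups, easily faking a twofold difference, but on nutrient-poor Winge agar it can separate normally. That isn't guaranteed, so pilot it this week.

1. Grow all three strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30 °C for 24 hours, restreak for 14 hours, and wash straight into PBS. Check microscopically for singles and budded pairs.
2. Stain unpermeabilised cells with WGA-FITC for exposed chitin, starting around 25 to 50 µg/mL for 30 minutes. Wash, then add calcofluor at 5 µg/mL for outlines and total chitin. Skip sonication and chitinase, which can alter exposure. Include unstained and chitin hydrolysate competition controls.
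3. Gate singlets, confirm similar singlet fractions, and record median WGA on three separate days. Do statistics on the three replicates, blocked by day.
4. Use the confocal to locate the label, scoring septa and scars separately from lateral wall.

Wall differences in broth may not carry over to plates, so report medium and growth phase. If groups persist or the strains stain alike, image mid-log YPD cultures grown at 30 °C. Spend one confocal hour piloting, then two per replicate. Take z-stacks at fixed, unsaturated settings, choosing fields by calcofluor, for about 100 cells per strain per replicate. Measure background-subtracted WGA per cell and per wall area, blinded, with a fixed rule for splitting necks.

Keep the probe money unless FITC bleaches, in which case buy Alexa Fluor 488 WGA. The plate reader gives a bulk cross-check against dry weight, as clumping distorts OD and counts. The imaging cytometer merits the wait only if you need thousands of broth-grown cells.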